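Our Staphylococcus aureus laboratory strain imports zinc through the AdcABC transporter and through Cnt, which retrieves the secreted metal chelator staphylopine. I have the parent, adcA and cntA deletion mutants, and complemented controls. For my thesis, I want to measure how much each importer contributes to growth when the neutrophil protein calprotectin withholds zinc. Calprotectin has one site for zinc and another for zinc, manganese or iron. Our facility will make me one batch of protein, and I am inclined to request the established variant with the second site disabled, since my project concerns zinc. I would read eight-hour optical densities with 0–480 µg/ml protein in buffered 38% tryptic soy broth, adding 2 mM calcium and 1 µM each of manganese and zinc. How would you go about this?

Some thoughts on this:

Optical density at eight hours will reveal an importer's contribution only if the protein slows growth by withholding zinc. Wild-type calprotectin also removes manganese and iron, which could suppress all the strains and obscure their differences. However, removing those metals is part of what calprotectin does, and your thesis asks which importer matters against it. I need to consider whether leaving them available would affect both routes equally. Staphylopine is a small chelator, and such molecules seldom bind only one metal. If manganese or iron hindered its delivery of zinc, cells lacking AdcA would suffer most, and complementation would make that defect look entirely convincing.

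I cannot establish from the design whether this matters. The missing piece is empirical: the zinc-only protein can give an adcA mutant a growth defect that is absent with native protein. Support for this is sparse, and competition between metals is only the suspected explanation. Comparing the two proteins at one dose would reveal it in your strain.

My choice for the single batch would be wild-type protein, used with your proposed medium and controls. Normalize each strain to its untreated growth, and include intermediate doses so that general suppression does not hide differences. I am confident in that choice, though unsure how large either defect will be.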